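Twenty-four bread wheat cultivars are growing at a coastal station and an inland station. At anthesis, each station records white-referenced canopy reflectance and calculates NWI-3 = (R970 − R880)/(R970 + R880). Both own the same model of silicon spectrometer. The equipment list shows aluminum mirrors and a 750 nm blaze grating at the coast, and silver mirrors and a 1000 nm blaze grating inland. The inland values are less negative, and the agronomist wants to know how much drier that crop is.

The mirrors and grating change exactly where the site changes, and both affect how much light reaches the detector at 970 nm.

To see how that could matter, write the canopy signal as GR + a and the signal from an ideal panel as G + b. Here G is illumination times instrument response, R is true reflectance, and a and b are stray light plus residual dark signal. Referencing gives

measured R = (R + a/G)/(1 + b/G).

The instrument drops out only when a/G and b/G are negligible. Silicon makes G small at 970 nm, so an error can remain that depends on the optics. Overestimating R970/R880 by 2% adds about 0.01 to the index, making wheat look drier. This mechanism is plausible, but field evidence is sparse and supplies no offset to borrow.

It follows that

observed site gap = true site gap + instrument offset.

Replication cannot separate those terms. Making the true gap zero can, which leads to the procedure.

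1. Record both configurations and their processing settings, and take them to one field.
2. Read identical plots at the same instant, matching height, field of view, panel and smoothing. Span the wettest to driest values from both stations.
3. Compute d = NWI(inland unit) − NWI(coastal unit). The canopy cancels, leaving offset and noise. Plot d against the pair mean.
4. With no trend, add mean d to the coastal data. Otherwise, fit NWI(inland unit) = α + β × NWI(coastal unit) by Deming regression, since both have error, and apply that line.
5. Confirm that corrected differences center on zero in withheld plots, preferably from another day.
6. Accept a site gap only beyond the combined sampling and calibration uncertainty.

Without pairs, the equation keeps two unknowns. Rank cultivars within sessions, and compare the stations by leaf water potential.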